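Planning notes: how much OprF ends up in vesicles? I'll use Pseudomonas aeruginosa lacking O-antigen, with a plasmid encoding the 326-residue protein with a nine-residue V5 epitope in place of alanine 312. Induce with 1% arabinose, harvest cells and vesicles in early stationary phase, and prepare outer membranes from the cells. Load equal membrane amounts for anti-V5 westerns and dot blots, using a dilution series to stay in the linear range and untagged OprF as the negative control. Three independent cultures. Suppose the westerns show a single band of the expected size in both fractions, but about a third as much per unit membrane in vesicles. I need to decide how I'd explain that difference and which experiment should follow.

If my threefold depletion turned out to be wrong despite clean controls, where would I look? Untagged OprF establishes antibody specificity, and the dilution series establishes linearity, but neither shows that the tagged protein behaves normally.

Residue 312 lies near the end of the periplasmic peptidoglycan-binding domain, so the insertion could weaken anchoring. However, loosened OprF should enter vesicles more readily. That would make me underestimate exclusion and would hardly create it. The tag is also far from the signal peptide and the N-terminal barrel, so failed delivery is unlikely.

Overexpressed protein could instead aggregate and contaminate my outer membrane preparation. To explain the whole difference, though, about two thirds of that fraction's signal would have to be uninserted protein. A single mature-sized band doesn't exclude this, but gives no hint of precursor buildup or degradation, and I think that much contamination is unlikely for a normally very abundant protein in its own host.

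Could the epitope simply be hidden in vesicles? That could affect dot blots of intact membranes, but denaturing westerns remove the difference in access.

I would read the result as real depletion of OprF from vesicles, most likely because peptidoglycan-bound OprF stays behind while less tethered membrane buds off. Next I would compare this construct with a peptidoglycan-binding mutant carrying the same tag, at matched expression, measuring each one's vesicle-to-outer-membrane ratio. Tethering predicts that the ratio will rise from a third towards one.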